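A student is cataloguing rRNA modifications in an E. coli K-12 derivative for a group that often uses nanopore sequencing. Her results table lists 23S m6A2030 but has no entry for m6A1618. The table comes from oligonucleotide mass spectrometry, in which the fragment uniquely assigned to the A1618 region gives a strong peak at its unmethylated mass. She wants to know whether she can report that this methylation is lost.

The unmethylated fragment has been observed directly, and that determines the reasoning.

Suppose a fraction f of molecules is methylated. A nanopore error rate is then very roughly e = u + f(m − u), where u and m are the unmodified and fully modified rates at that site. When m is close to u, no value of f produces a call. Absence is then uninformative, as it normally is for A1618, though not A2030, with RNA002 and ELIGOS. Reports of that pattern are mixed, so nanopore users should test their own wild type.

Her table does not depend on basecalling errors. A methyl group adds about 14 daltons, separating the fragment into two forms with peak areas M and U. Given similar responses, M is proportional to f and U to 1 − f, so f is approximately M / (M + U).

With U strong and M undetected, f is near zero. She can report loss of m6A1618 within the assay's detection limit and examine rlmF and its promoter as usual.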